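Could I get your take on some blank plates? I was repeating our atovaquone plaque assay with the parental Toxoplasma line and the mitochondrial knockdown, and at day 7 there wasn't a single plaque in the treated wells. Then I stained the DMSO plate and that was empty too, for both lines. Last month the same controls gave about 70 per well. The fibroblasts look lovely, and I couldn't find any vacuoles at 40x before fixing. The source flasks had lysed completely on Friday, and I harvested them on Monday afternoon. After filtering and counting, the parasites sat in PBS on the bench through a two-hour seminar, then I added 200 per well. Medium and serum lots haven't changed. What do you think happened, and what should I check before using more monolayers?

Your parasites were most likely dead before they reached the wells. Tachyzoites lose much of their infectivity within a day outside cells, and these had three days in spent medium, then two hours in PBS. Dead ones still get counted. With blank DMSO controls, this run says nothing about atovaquone.

Before repeating the full assay:

1. Recover both lines from a culture that still has vacuoles, or thaw stocks. Passage until they lyse on their normal schedule.
2. Recheck your dilution arithmetic and filter, which should be 3 or 5 µm. Counting after filtration makes a filter problem unlikely, but a dilution slip is possible.
3. Check that final DMSO was about 0.1% or less, and that the control couldn't have received atovaquone.
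4. Infect spare wells heavily with fresh parasites, with and without your DMSO. Multi-parasite vacuoles in both at 24 hours mean you can proceed. Growth only without DMSO means replacing that aliquot, while failure in both points to the parasites or host cells.

For the repeat, harvest while plenty of large vacuoles remain. Scrape, pass through a 27-gauge needle, filter, dilute in infection medium and plate within about 30 minutes. Stagger the flasks if the knockdown grows more slowly. Add 200 per well as before, plus a heavily infected well on a separate plate, so you can spot a failure the next morning without disturbing the plaques.

Your knockdown might survive atovaquone yet grow too slowly to plaque by day 7, so check a spare treated plate before fixing. If you see clusters of healthy vacuoles without clearing, fix the DMSO plate as usual but leave both lines' treated plates on drug until about day 12.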